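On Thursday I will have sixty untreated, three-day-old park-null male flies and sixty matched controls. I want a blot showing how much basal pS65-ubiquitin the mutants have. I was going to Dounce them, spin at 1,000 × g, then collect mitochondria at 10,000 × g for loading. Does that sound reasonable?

Lyse the flies whole instead. In these mutants the mark sits on swollen, disrupted mitochondria that probably fractionate abnormally, so your spins could discard most of the increase.

Bead-beat 5–20 flies directly in 180 µL of cold RIPA with protease and phosphatase inhibitors, and ice for 10 minutes. Only then clear at 21,000 × g for 5 minutes, respinning the supernatant for 10. Blot 30 µg and normalise to total protein. Above all, let the detergent dissolve the membranes before you throw any pellet away.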